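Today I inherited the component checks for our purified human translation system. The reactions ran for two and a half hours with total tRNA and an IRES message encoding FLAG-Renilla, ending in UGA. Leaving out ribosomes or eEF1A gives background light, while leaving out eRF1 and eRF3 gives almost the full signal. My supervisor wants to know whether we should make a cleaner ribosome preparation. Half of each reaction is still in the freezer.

The long incubation with a full tRNA pool is what catches my eye. With no release factor competing, a wrong tRNA has plenty of time to read UGA, and the lengthened luciferase could still glow. The light alone gives me no reason to blame the ribosomes.

First I'll map the downstream in-frame stop and transcript end. At 0.11 kDa per codon, forty extra codons would add about 4.4 kDa. Then I'll blot the frozen halves for the N-terminal FLAG, with and without RNase A. Higher bands that appear on omission and withstand digestion would support readthrough, even beside some normal product. RNase-sensitive bands would mean peptidyl-tRNA, so I need a neutral-pH gel and a stalling control.

Carryover gets its own test. I'll probe reaction-sized amounts of every cell-derived component for both factors, with standards down to one fiftieth of our working dose.

Not every lab sees this behavior, and mobility is indirect evidence. I'll verify any shift with a second protein before advising on a new preparation.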